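When does greater precision fail to improve a prediction? Consider polymer complexes that carry silencing RNA. After a surfactant precoat, their size and charge in buffer can be reproducibly normal although cells no longer take them up, possibly because they come apart in medium.

Or consider malaria cysts in the guts of mosquitoes kept hot. Counting more mosquitoes sharpens the estimate of infection, but many of those infections never arrive in the salivary glands. In each case, the result is settled after the point of observation.

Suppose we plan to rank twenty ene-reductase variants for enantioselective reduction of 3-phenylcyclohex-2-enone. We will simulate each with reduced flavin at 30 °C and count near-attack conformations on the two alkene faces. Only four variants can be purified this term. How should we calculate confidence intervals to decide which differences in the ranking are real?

The counted poses are the counterpart of particle size or cyst number, and hydride transfer lies beyond them. The receiving carbon holds a phenyl ring, whose fit and conjugation may change as the bond forms. Intervals on the counts would capture sampling noise while omitting that error, which could favor either face and send the wrong four to purification.

Bulky or conjugating groups on reacting atoms can reduce counting to chance, apparently because they act in the transition state. That failure is known for an epoxide hydrolase and only suspected here, so first test known reductase variants of both preferences. If counts miss the reversals, calculate both transition states in DFT clusters of about 300–350 atoms, including the flavin ring and pocket lining. Require these to recover the known preferences, then use their errors against experiment to decide which energy gaps are distinguishable.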